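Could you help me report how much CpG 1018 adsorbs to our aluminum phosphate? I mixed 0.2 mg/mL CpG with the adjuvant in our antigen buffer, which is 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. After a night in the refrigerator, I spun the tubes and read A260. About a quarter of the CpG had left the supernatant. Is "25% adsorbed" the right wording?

LDAO at 0.05% can take free CpG out of solution with no aluminum present, apparently by precipitation, even in pH 7 saline that looks clear. Aluminum phosphate is negatively charged and should bind little CpG, so suspect the detergent first. Results differ between labs, so test your own buffer.

Prepare replicate aluminum-free CpG tubes with and without LDAO, and incubate and spin them exactly as before. You need both, because a control containing LDAO can lose CpG too and conceal the problem.

Read the supernatants against matched blanks. Concentration in mg/mL is A260/(25.6 × path length in cm), multiplied by any dilution factor. Divide the concentration with LDAO by that without it to get recovery.

If recovery falls short, do not report your 25% as adsorption, although some binding remains possible. Reduce or remove LDAO until recovery is complete within replicate error. Then repeat with adjuvant and calculate the bound fraction as 1 − (supernatant concentration/control concentration). Check that answer against the adjuvant's zeta potential without CpG.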